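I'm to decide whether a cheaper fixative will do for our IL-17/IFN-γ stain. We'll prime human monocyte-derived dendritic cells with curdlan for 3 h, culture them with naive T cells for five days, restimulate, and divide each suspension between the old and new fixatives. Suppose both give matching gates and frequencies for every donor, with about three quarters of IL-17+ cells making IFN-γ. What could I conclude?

The instructing cells meet their responders soon after stimulation, and in such arrangements a slow signal can miss its moment. Here, short priming favours co-producers, probably because TGF-β isn't yet activated. A claim about what curdlan typically induces would therefore need a 48 h comparison and an active TGF-β1 add-back.

To distort my comparison, though, that effect would have to differ between the two tubes. Both come from one suspension, divided after the biology is over. However much the schedule raises co-production, it raises it equally in each, and plentiful double-positive cells are useful for testing a stain.

I could conclude that the new fixative performs as well as the old for this panel on these cells. I'll keep the 3 h priming, acquire each pair on the same settings, and report the paired differences.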